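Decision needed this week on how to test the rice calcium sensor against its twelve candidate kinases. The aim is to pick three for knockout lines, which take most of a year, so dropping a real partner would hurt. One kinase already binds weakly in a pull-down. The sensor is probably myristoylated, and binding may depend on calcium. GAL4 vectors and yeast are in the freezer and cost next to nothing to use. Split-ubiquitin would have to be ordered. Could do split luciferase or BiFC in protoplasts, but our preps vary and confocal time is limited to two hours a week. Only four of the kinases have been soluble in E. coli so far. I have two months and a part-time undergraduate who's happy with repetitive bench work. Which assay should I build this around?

Build it around GAL4 two-hybrid, then use split luciferase as a second chance for the negatives before choosing. Yeast is cheap, suits your undergraduate, and has worked well for CBL sensors and CIPK kinases, if those are your families. Its weakness is false negatives, so don't drop a kinase on yeast alone.

- In weeks 1 to 3, clone the kinases and both the wild-type sensor and a G2A version, which cannot be myristoylated. An N-terminal GAL4 fusion should already block myristoylation, so G2A is optional if cloning is slow. Start the luciferase constructs now, tagging the wild-type sensor at its C terminus to preserve membrane targeting.
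- In weeks 3 to 5, test all twelve in both orientations, starting with three colonies each, empty-vector controls and the pull-down kinase as a provisional positive. Spot on -Leu/-Trp/-His with 0, 1 and 5 mM 3-AT, reading at days 3 to 7. Blot the negatives, and retry them as isolated regulatory domains, since full-length kinases can mask binding sites.
- For negative or mixed pairs, have your undergraduate patch 100 separate colonies, and as many of each empty-vector control, onto -Leu/-Trp and -Leu/-Trp/-His/-Ade with X-α-Gal. A real partner may activate the reporters in only a small minority of colonies, which three would usually miss, though how often this happens is unknown. Score the fraction that grow and turn blue, and accept a clear excess over the controls that recurs in a fresh transformation.
- In weeks 5 to 8, run split luciferase on all twelve if possible, since you cannot readily control calcium in yeast. Put the whole panel in each of three protoplast preps, normalise to a co-transfected reporter, and include an unrelated membrane-targeted protein as a negative. Comparing within preps removes much of their variability.

For the four soluble kinases, also compare pull-downs in 1 mM calcium and 2 mM EGTA. Do the known binder first. If it needs calcium and also fails the 100-colony test despite being expressed, make luciferase the main screen, using Nicotiana benthamiana leaves if protoplasts prove too erratic.

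Split-ubiquitin is only worth ordering if binding needs membrane anchoring and the plant assays fail. I would skip BiFC, which consumes your confocal time and readily gives false positives.

Choose kinases supported by two assays, breaking ties by co-expression with the sensor in rice. A reproducible plant-cell positive should outweigh a yeast negative.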